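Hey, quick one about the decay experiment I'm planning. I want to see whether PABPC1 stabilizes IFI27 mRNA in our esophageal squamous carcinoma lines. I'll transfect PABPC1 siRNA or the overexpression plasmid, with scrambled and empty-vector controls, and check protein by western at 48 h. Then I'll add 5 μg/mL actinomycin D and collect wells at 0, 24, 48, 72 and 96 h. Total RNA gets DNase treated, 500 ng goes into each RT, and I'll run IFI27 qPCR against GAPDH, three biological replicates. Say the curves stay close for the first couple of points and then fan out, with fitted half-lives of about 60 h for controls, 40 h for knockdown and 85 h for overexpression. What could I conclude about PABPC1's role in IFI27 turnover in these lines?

You couldn't conclude much about normal IFI27 turnover, because the curves only separate after the drug has badly damaged the cells. A few hours of actinomycin D would be tolerable, but 5 μg/mL for 48–96 h will probably kill most of them and deplete decay regulators in the rest. GAPDH mRNA decays too, so those half-lives are only relative to a falling reference. Sharing the drug across groups doesn't rescue this, since PABPC1 could change survival or GAPDH stability and produce the same fan.

Stabilization is still possible. I'd test it with a 4-thiouridine or 5-ethynyl uridine pulse-chase without actinomycin D, using a spike-in, checking viability and accounting for cell growth.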